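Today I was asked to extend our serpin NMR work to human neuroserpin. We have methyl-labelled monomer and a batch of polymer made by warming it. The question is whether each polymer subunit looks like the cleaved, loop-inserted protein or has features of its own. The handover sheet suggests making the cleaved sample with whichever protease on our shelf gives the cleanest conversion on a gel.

A clean gel will not tell me which bond was cut, and that determines how much strand enters sheet A. In antitrypsin, Glu-C converts efficiently but cuts four residues early, moving nearby methyl signals by up to about 0.3 ppm. The polymer then seems to have special features that really belong to the reference. Chymotrypsin avoids this by cutting at P1–P1′, although it traps much of the protein in complex.

I should therefore choose by cleavage position and tolerate poor recovery. Neuroserpin has arginine at P1, so its target enzyme, tissue plasminogen activator, is my first candidate.

I will try several ratios and incubation times, quench, purify the free cleaved form and verify the P1–P1′ cut by mass spectrometry. Then I will record both samples under identical conditions and map Δδ = √[ΔδH² + (ΔδC/4)²] onto the structure.

I am extrapolating from antitrypsin, so the size of the effect here is uncertain. A second sample cut earlier in the loop would show me which peaks respond to strand length.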